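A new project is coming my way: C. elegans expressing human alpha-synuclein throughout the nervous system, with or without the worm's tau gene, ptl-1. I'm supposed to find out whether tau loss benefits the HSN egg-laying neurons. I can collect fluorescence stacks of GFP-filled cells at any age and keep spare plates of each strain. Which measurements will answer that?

Deleting ptl-1 makes the labeled HSN soma look larger and dimmer all by itself, without making more mothers hatch larvae internally. If I compared cell bodies, I could mistake that effect for injury or protection.

In APOE4 worms, a better guide is the short piece of axon between soma and vulva. It becomes kinked more often as adults age, and the frequency follows internal hatching, including partial rescue by the deletion. That isn't established for alpha-synuclein, so my design has to test the link.

I need four strains: marker alone, deletion alone, alpha-synuclein alone and both changes together. From each I'll reserve fertile animals and count internal hatching. If alpha-synuclein doesn't raise it, this assay gives me no functional defect to rescue.

The remaining animals all go onto FUdR at mid-to-late L4, in case larvae would push the axon out of shape. I'll borrow the APOE4 schedule and take stacks on adult day 3, aiming for 80–100 strictly side-lying worms per strain. Scoring will be blind.

Two patterns count as normal, a lone ventral segment and a pair of segments at right angles. An anterior hook, a further turn of roughly 90° or an odd stretch at roughly 45° counts as abnormal, however intact the axon looks. I'll compare abnormal proportions with a chi-squared test and trace path lengths as backup. These describe shape and won't show that cells are dying.

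In a separate pass I'll look for blebs, beads and missing processes or cells, which also follow internal hatching in APOE4 worms. A faint reporter could make a surviving cell seem absent, so I'll seek confirmation without GFP, trying differential interference contrast first.

Finally, I'll line up each score against internal hatching across the four strains. Any score that orders them differently stays out of my argument for functional benefit.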